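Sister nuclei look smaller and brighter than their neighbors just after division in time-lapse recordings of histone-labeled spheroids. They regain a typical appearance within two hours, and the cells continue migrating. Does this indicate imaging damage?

No, that is what healthy daughter nuclei look like. Each inherits half the mother's labeled histone, packed into chromatin that is still compact from mitosis, so the signal is concentrated in a small volume. As the chromatin decondenses and the nucleus expands over the next hour or two, it dims to a typical appearance. Recovery on that schedule, with continued migration, is reassuring.

Imaging damage looks different. You would see mitoses getting longer as the recording goes on, divisions becoming rarer, cells slowing or blebbing, or nuclei that stay bright and shrunken and then fragment. Unless you see those, keep your current settings. If you want a control for the methods, compare final invasion distance and cell number with spheroids in the same chamber that were imaged only at the start and end.

The main practical concern is your analysis, since size filters can discard these small nuclei or classify them as apoptotic. Set the minimum size low enough to retain them, and call a cell dead only if condensation persists or the nucleus fragments. Leave the first two hours after division out of comparisons of nuclear size or mean intensity, and set exposure so that mitotic chromosomes don't saturate. The bright pairs are also a handy way to spot divisions that fell between frames.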